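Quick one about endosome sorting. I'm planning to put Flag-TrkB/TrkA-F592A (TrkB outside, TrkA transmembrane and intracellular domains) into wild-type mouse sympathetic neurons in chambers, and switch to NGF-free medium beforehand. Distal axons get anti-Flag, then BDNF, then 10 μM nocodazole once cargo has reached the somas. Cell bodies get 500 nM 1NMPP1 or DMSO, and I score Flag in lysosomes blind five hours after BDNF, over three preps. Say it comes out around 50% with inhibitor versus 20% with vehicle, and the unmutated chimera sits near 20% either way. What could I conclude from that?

The interpretation depends on whether 1NMPP1 removes the relevant kinase activity. These wild-type neurons retain their own TrkA, which is insensitive to the drug, so activation of that receptor could sustain signalling in the inhibited cultures. However, BDNF does not appreciably activate TrkA, NGF has been withdrawn, and sympathetic neurons express very little TrkB. BDNF can bind p75, but does so in both arms. Residual TrkA activity would also tend to protect the cargo and shrink the difference, so it is a poor explanation for a rise from 20% to 50%.

A second possibility is that the inhibitor changes how much cargo arrives, or affects lysosomes directly. Applying it to cell bodies, with distal nocodazole cutting off further supply, largely confines the comparison to receptor already delivered. Nocodazole is common to both arms, and the compartments should limit its access to the somas. The unmutated chimera stays near 20% with the same drug exposure, which argues strongly against an off-target effect anywhere near 30 percentage points.

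Finally, the measurement follows antibody-labelled material at one time point. A higher lysosomal fraction could partly reflect loss of label elsewhere, but that alone would require about 75% of the non-lysosomal signal to vanish while the lysosomal signal stayed constant. Total Flag per soma would fall by about 60%, which would be obvious in the same images.

Provided the difference holds across the three preparations, the supported conclusion is that the chimera's own TrkA kinase activity, acting in the cell body compartment, keeps retrogradely delivered receptor out of lysosomes. Inhibiting it increases lysosomal localisation about 2.5-fold at five hours. The result does not distinguish delayed delivery from diversion to another route, or directly measure degradation or survival, and extending it to native NGF-bound TrkA is a reasonable inference from the shared transmembrane and intracellular domains.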